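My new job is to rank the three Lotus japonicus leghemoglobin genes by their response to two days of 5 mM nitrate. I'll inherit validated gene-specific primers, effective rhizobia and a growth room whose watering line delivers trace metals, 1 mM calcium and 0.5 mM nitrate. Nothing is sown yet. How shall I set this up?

The near-identical coding regions of Lb1 and Lb2 would be the obvious worry, but the validated primers settle that.

What catches my eye is that the room itself dispenses my test substance. Even a small ambient supply can act on a sensitive system, so that "untreated" is a false label. Calcium-inactivated human TRPM2 channels stay shut after an ordinary calcium-free wash, probably held there by leftover traces.

My leftover trace would come down the watering line. It would conceal most from the most sensitive gene, and might scramble my ranking.

Plants nodulate happily at 0.5 mM nitrate, yet two days of it strips out about three-fifths of Lb1 transcripts and only a third of Lb3. Continuous exposure may differ, but I can't assume it's harmless. I'll hand-water with nitrogen-free solution for four weeks from inoculation, giving 0, 0.5 or 5 mM KNO₃, or 5 mM KCl, over the final two days, and rank the genes against the zero group.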